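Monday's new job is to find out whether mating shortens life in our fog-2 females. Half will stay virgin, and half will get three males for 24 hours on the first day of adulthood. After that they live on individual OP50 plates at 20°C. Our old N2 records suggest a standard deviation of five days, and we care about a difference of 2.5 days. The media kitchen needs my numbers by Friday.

I need 16 × (5 / 2.5)² = 64 age-related deaths per group for 80% power at two-sided 5% significance. What fraction will get that far?

My instinct is to worry about virgins wandering up the wall, but that should be a tiny loss. The large one is likely to be vulval rupture, which can take over half. Mated females rarely rupture, but one day's sperm can keep them reproducing as egg laying fails, so about half may hatch young internally. The N2 records would prepare me for neither.

At 0.40 retention, I need 64 / 0.40 = 160 per group. If roughly 30% of matings fail, that means about 230 pairings.

These rates aren't consistent across labs, so I'll pilot both groups through the final death to catch late ruptures. I'll define rupture as intestine protruding through the vulva, date each loss and tabulate causes by group. Each group may lose a different sort of animal, so I'll label lifespans as conditional on escaping both events, then rerun the comparison counting both as deaths.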